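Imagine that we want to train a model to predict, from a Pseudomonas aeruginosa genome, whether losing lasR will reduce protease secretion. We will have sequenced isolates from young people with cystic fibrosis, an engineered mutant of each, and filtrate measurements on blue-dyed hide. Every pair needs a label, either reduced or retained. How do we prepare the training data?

What catches a specialist's eye is that many clinical backgrounds are being judged on hide alone. In some of them, hide misses a lasR protease loss that is plain on casein or elastin. We don't know why. But because the error depends on background, your model could learn to predict where the assay fails, and you would mistake that for regulation.

Would a good reference pair protect you? It would not. Hide works in PA14 while failing elsewhere.

So we make the labels with another substrate. Match the filtrates for harvest density, and place thirty microliters on a six-millimeter disk on skim milk agar. Give it sixteen hours at thirty-seven degrees Celsius, measure across the clearing, and take off six millimeters. Include a heat-inactivated sample, and dilute the wild type to see that weaker activity really reads lower. Then set each mutant against its parent. Elastin-Congo Red would also serve.

Hide earns a place only where it reproduces the loss in that background under our conditions. When milk falls and hide holds steady, we label the pair reduced.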